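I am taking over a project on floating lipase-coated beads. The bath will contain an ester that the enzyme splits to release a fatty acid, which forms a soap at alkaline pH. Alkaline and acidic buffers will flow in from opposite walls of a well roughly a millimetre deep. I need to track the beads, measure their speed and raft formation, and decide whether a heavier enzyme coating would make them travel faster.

Two unlike solutions will be entering this well the whole time, and they may stir it whether or not the lipase works. If beads leave the alkaline wall, it will be tempting to say that soap made there pushes them out by lowering the surface tension.

That reading fails for an emulsion that makes surfactant from an amine and an aldehyde. Between 2 M NaOH and HCl feeds, its paired vortices turn away from the base inlet even with a precursor missing. Its clustering is what needs the product. My buffers are gentler, but I cannot assume that this eliminates background flow.

Soap production here requires active enzyme and ester, so my plan is as follows.

1. I will choose one depth, one pair of buffers and one set of inflow and outflow rates, and use them throughout. Swapping the alkaline buffer for water would be a poor control, as it changes the feeds along with the chemistry.
2. I will record active beads with ester.
3. I will record inactivated beads with ester, matching bead size and number.
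4. I will record active beads without ester.
5. From replicate runs of each, I will draw the flow pattern and average bead velocities over 120 s.
6. I will independently measure the fraction of beads in lasting rafts. Floating beads can gather by capillary attraction, so the controls matter for this score too.

A circulation pattern that outlasts soap production is not the soap's doing, although I should still compare speeds. A marked slowdown in both controls means that the reaction contributes. A slowdown in only one sends me to that ingredient, since the ester, for example, might alter surface tension itself. Losing rafts would not tell me what drives travel.

I will order more heavily coated beads for speed only if both controls are clearly slower than the complete system.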